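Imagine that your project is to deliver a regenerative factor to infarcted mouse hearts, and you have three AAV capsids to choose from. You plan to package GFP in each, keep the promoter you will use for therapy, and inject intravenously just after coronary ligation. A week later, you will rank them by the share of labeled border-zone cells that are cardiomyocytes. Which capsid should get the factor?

Test the real cargo alongside GFP in each capsid, using about three infarcted mice per vector at your intended dose, route and time. On day 7, stain matched border zones for GFP, cargo, endothelium and cardiomyocytes.

Why bother? A week after mouse stroke, intravenous PHP.eB labeling is about half endothelial with GFP but about 1% with NeuroD1-GFP, despite identical promoters. That cargo possibly helps vector trapped in injured vessels to cross. Should hearts show a similar mismatch, GFP could pick the wrong winner. Rank your capsids with the factor inside.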